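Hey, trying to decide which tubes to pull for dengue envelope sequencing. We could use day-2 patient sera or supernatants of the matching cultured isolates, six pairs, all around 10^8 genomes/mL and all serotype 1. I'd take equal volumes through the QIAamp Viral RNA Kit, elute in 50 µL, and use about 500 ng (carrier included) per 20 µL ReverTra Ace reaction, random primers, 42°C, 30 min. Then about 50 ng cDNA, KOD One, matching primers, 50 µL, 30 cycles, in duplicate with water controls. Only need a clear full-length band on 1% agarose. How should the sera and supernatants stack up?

The QIAamp viral kit was designed for cell-free fluids, relying on low cellular content and carrier RNA to recover tiny amounts of viral RNA. Serum and clarified supernatant both fit. Serum brings more protein and potential inhibitors, but lysis and washing remove those well, and it lacks the anticoagulant that makes heparin plasma troublesome.

Your 500 ng will be mostly carrier, so it's worth checking how much virus comes with it. Assuming a standard 140 µL input, you start with about 1.4 × 10^7 genomes. Roughly a tenth of the eluate goes into reverse transcription and a tenth of that into PCR, giving around 10^5 genome equivalents before losses. Random priming and any RNA breakage will reduce the number of cDNAs spanning the roughly 1.5 kb envelope gene, but even if only 1% do, about a thousand templates should suffice for 30 cycles.

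I'd expect both sources to give a clear full-length band in all six pairs, with blank water controls and no consistent difference in brightness that matters. Pull the sera if you can spare them, since they give you the patient's sequence without any culture-selected changes, and keep the supernatants as backup.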